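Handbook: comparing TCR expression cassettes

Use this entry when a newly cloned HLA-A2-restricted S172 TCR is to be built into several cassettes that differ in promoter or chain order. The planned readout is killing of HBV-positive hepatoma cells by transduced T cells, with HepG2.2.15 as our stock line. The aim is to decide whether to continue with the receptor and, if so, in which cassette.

1. **Put more than one target in the first run.** This matters most. Some S172 TCRs miss HepG2.2.15, yet among them is a receptor that kills other envelope-positive cells, so every cassette could look dead with a useful TCR inside. Try adding a higher-envelope HepG2 line and S-transfected HLA-A2 HeLa, which vary antigen level and background.

2. **Pair targets with antigen-free counterparts.** These establish specificity. Killing by C18 or S20 controls cannot validate a line for S172, even though S20 lies in the same protein.

3. **Measure killing and IFN-γ.** Cytokine release can be weak on the higher-envelope line despite killing.

4. **Investigate any miss that blocks a decision.** Transfect that line with strongly expressed, full-length envelope containing the matching epitope, alongside empty vector. Verify expression and repeat both readouts. If the response appears, retain the TCR and record that it may need abundant antigen. Otherwise, count the line as uninformative unless another S172 TCR recognizes it without added peptide.

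5. **Rank by function on a recognized target.** Transduced CD4 cells offer a workable comparison, whereas multimer staining only reports binding. Include CD8 cells, since some C18 and S20 receptors recognize HepG2.2.15 only in that subset.

6. **Confirm finalists on infected cells.** HeLa cannot establish liver-cell presentation, and nobody yet knows which line best predicts patient liver. Differentiate HLA-A2-transduced HepaRG for four weeks with 1.8% DMSO. Under approved HBV containment, infect overnight at an MOI of 200 with 5% PEG. Ten days later, add T cells for 44 hours without hydrocortisone. Measure IFN-γ, ALT release, HBeAg and viral DNA per well.

7. **Make the selection.** Abandon the receptor for nonrecognition only if it fails on every target, including one known to present S172. If it specifically recognizes processed antigen anywhere, continue with the cassette that gives the best function.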